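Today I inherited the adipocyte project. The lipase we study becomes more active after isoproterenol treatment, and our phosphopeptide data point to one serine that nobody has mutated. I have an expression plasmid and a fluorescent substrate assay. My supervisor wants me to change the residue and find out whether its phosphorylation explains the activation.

I nearly ordered only alanine primers. But if alanine kills this lipase, I will get a flat response that says nothing about regulation. Phospholipase D1 is my warning: S505A reportedly loses basal activity, while S505Q keeps it and cannot be phosphorylated there. One site is little to generalize from, so I will make both substitutions.

The deciding assay uses resting cells. At matched expression, I will divide mutant minus empty-vector activity by wild-type minus empty-vector activity. If the native enzyme swamps the signal, I will silence it and use resistant constructs. Before seeing any isoproterenol data, I will pick whichever mutant is near one within replicate noise, however unlike serine it looks. If both fall short, neither isolates the response, and resting activity might itself need the phosphate.

Then I can compare stimulated and resting cells against wild type, keeping absolute values beside fold changes. A lost rise counts only if the kinase still activates and mutant phosphorylation drops. A catalytically dead control and a possible glutamate mimic will check my reading.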